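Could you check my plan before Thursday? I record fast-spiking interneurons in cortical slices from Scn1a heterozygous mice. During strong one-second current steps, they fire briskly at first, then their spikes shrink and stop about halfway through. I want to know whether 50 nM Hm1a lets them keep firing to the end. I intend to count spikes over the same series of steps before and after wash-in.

Go ahead with the steps. They can miss a sodium channel activator when its effect lies in boosting synaptic input near threshold, which somatic injection probably bypasses. That question calls for a fixed synaptic stimulus giving about 50% firing. Your cells, however, fail partway through the step, and that failure is what you hope to reverse, so your protocol measures it directly. Repeat identical amplitudes from the same membrane potential, count the spikes, and note when firing ends. Compare the changes with vehicle recordings of equal duration.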